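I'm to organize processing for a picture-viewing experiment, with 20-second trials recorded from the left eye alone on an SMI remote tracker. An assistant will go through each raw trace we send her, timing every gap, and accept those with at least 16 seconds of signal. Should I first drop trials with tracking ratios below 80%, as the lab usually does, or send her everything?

A summary score would be deciding the fate of trials, and this one ignores some missing time. SMI doesn't treat blinks as loss and apparently puts no bound on their duration, so long dropouts can go unpenalized. A rating of 98% can conceal the absence of over a third of an eye's data.

That does harm when a high rating is accepted as proof of coverage. Here a high rating only gets a trial onto the assistant's desk, where acceptance depends on the trace itself. Could the screen throw away something she'd keep? The error runs toward flattering the recording, so a trial rated below 80% has under 16 seconds, and there is no second eye to drag its score down.

I'll take the usual route, dropping trials below 80% and sending her the rest.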